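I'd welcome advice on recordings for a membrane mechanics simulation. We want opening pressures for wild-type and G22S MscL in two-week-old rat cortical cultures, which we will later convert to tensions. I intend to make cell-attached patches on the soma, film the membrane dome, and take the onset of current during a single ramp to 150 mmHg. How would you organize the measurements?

Give each patch more than one ramp, and read the waveform before the pressure. A single ramp may catch only a partial response, a flurry of small currents whose threshold barely differs between variants. You need the full response, which is larger, smoother and closes promptly on release. Its threshold is approximately 50 mmHg lower in G22S.

Start with about ten identical ramps on a few patches of each variant, plotting shape and threshold by cycle to decide how many you need. Partial responses often precede full ones, though this hasn't been documented systematically, so retain late sweeps.

Classify coded traces, then calculate one full threshold per cell. Some cells will provide none, and you should report how many.

Check against excised patches, where G22S opens at around 70 mmHg. Its cell-attached full threshold should lie within about 10 mmHg of the excised value, while agreement for wild type remains an open question.

Partial thresholds probably say more about the cell's resistance to stretch than about the channel. Give the simulation full thresholds, each paired with the dome's curvature at that moment.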